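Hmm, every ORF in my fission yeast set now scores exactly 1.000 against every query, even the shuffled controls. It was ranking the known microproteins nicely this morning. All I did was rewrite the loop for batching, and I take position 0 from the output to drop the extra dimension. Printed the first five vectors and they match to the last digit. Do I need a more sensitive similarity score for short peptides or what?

Keep your similarity score. Identical vectors mean the bug is upstream, and position 0 is the likely culprit. Model output usually has shape (batch, tokens, features), so [0] removed the batch dimension when you ran one sequence at a time, but now it selects the first sequence.

1. If you use output[0], you may be copying one sequence's embedding to every ORF. Index each batch member instead. This alone would usually give different vectors between batches, so also check that the loop advances and isn't overwriting one shared array.

2. If you use output[:, 0], you are taking the start token. It is identical across sequences at the input embedding layer, or in a causal model. In ESM's final layer it should vary, so check which layer you request.

Print the shape before and after indexing for two very different peptides, and confirm that their token IDs differ. Then restore this morning's pooling. For ESM mean pooling, that is reps[i, 1:L+1].mean(0), where L is that sequence's length, which excludes the start, end and padding tokens.

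Run five sequences of different lengths singly and batched, in eval mode. Each should match its own unbatched vector within rounding error and differ from the others. Then regenerate all cached vectors, including the queries, and confirm that the known microproteins rank well again.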